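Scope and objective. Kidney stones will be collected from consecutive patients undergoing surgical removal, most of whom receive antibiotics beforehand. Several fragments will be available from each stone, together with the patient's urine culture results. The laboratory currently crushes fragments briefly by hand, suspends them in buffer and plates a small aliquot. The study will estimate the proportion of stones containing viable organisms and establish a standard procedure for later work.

Rationale. Homogenization will be treated as a determinant of positivity. Plating 10 µL from 1 mL sets a detection limit of 100 colony-forming units (CFU) per mL, and colonized stones can lie close to it. Brief hand grinding probably leaves survivors inside coarse particles and may miss around a quarter of positives. Bead beating will be the primary method because a single short cycle appears to release more cells than it destroys. Since supporting evidence is limited, grinding will be run in parallel.

Allocation. Two portions of each stone will be weighed, matched for mass and randomized between methods. Each will receive 1 mL of sterile 30% glycerol in phosphate-buffered saline.

Processing. One portion will be beaten once with metal beads in a reinforced tube, initially for 15 seconds at about 8,000 rpm. The final setting will be the shortest that reduces spare fragments to a slurry. Grinding time will be fixed and recorded. Blanks will accompany both methods.

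Culture. Aliquots of 10 µL will be spread on blood and MacConkey agar and incubated at 37°C in 5% carbon dioxide for 48–72 hours. All growth will be identified, and CFU/mL will equal colonies multiplied by 100.

Primary comparison. With b stones positive only by beating and c only by grinding, the gain among n stones is (b − c)/n. The exact McNemar test will be applied. If c is zero, the two-sided P value is 2 × 0.5^b, which falls below 0.05 at six disagreements. Overall agreement will not be accepted as equivalence, because it can conceal one-sided misses.

Verification. Discordant pairs will be examined for mass imbalance. Isolates matching the patient's urine will support true recovery, while those found in blanks, or unmatched environmental species, will suggest contamination.

Limitations. Anaerobes and some fastidious organisms will go undetected. More thorough grinding might perform better, and additional detections will not be assumed to predict postoperative infection.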